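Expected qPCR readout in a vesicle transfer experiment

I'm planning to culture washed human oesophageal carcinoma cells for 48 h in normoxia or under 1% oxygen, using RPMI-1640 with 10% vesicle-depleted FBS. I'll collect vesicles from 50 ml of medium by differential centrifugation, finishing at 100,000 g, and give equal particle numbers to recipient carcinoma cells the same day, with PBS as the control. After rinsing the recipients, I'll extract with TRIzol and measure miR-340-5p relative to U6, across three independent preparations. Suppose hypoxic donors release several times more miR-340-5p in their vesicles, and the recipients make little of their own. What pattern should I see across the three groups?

Following the miRNA from the donors, some vesicles will be lost during the spins, but similarly for both conditions. Free RNA could accompany them, yet naked miRNA degrades quickly in serum, and most protein-bound miRNA stays in the 100,000 g supernatant. The remainder would have to survive, stick to recipients through rinsing and rival the vesicle cargo to change your result, which is unlikely. Any serum contribution should also be similar in both preparations.

At dosing, matching particle numbers removes any advantage from hypoxic cells simply shedding more vesicles. I read your supposition as enrichment of the cargo, which survives that step, although a difference due solely to vesicle number would not. Recipients will then retain only part of the dose, but their low background makes that easier to detect, and extraction losses should be comparable across groups.

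You should see the highest miR-340-5p relative to U6 with hypoxic vesicles, a smaller rise with normoxic vesicles and the lowest level with PBS. Fourfold enrichment per particle would give up to about two cycles between the vesicle groups, compressed somewhat by endogenous miRNA. That measures cell-associated miRNA, including any in surface-bound or endosomal vesicles.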